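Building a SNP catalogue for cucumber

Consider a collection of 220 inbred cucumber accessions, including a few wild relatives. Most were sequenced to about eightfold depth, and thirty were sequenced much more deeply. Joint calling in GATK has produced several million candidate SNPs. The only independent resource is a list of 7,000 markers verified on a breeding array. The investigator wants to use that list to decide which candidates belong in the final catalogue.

Most analysts would first hand all 7,000 markers to variant quality score recalibration (VQSR). Yet VQSR learns from the cucumber reads at those positions, and the array says nothing about their quality. Markers with ambiguous mapping or strand bias become examples of good calls. Moreover, a 99.9% tranche can discard only about seven of 7,000 truth sites. If hundreds are poorly called, the cutoff sinks to accommodate them, and many likely false SNPs pass too. Extra clean training sites cannot lift this constraint. The truth list itself must be cleaned.

1. Extract the array positions from the raw joint calls with their annotations intact.
2. Discard records with QD < 2, FS > 60, MQ < 40 or SOR > 3. Plot each annotation to confirm that these limits suit the data, and count what remains.
3. Supply the remainder to VariantRecalibrator as both training and truth. The prior is Q = −10 log10(1 − p), or about 13 for 95% confidence.
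4. Recalibrate the unfiltered callset, beginning with DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff.
5. Apply the model at 99.9% sensitivity.

Support for this procedure is limited and indirect, so test the outcome. Produce two alternatives, one by hard filtering alone and one by VQSR with the whole list. Set aside SNPs common to all three, since they hide differences. From the thirty deep accessions, build a benchmark of hard-filtered SNPs with no missing calls, a minor allele count of at least two and heterozygosity of at most 20%.

Compare each remaining set with the benchmark's principal component clusters and linkage disequilibrium decay, remembering that the benchmark is itself a filtered estimate. Blurred clusters and faster decay suggest noise and justify trying a stricter tranche. For extremely divergent collections, plain hard filtering remains reasonable.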